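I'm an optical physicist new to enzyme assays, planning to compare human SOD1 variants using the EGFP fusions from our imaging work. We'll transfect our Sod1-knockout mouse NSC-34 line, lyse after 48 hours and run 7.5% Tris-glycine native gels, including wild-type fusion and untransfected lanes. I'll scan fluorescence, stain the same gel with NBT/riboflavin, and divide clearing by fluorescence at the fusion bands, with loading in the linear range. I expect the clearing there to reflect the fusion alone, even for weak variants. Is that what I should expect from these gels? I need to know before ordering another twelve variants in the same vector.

The stain reports anything that removes superoxide, so the issue is what else could sit at the fusion's position. Endogenous SOD1 would normally be the main problem, because it can pair with a weak variant and lend activity to a fluorescent band. Your knockout removes that contribution.

The cells still contain mitochondrial SOD2, a tetramer of roughly 90 kDa. Your fusion is a dimer of about 16 plus 27 kDa per subunit, or 86 kDa, which is uncomfortably close. However, native gels separate by charge as well as size. Human SOD1 and EGFP are both acidic, with isoelectric points below about 6, whereas SOD2 is considerably less so. At similar size and in this alkaline buffer, the fusion should carry substantially more negative charge and run well ahead. A typical point mutation changes the dimer's charge by zero to four units out of a few tens, which can move the band but is unlikely to close that gap. Your untransfected lane will show directly where SOD2 falls.

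Could EGFP itself cause clearing under illumination? Its chromophore is shielded and is a poor photosensitiser compared with riboflavin, and a band from lysate absorbs far too little light to shade the reaction. Scanning first also avoids riboflavin fluorescence and absorption by the formazan. Incomplete copper loading could lower clearing per unit fluorescence, but that is still a property of the fusion as these cells make it.

So yes, I'm fairly confident that clearing at the fluorescent band will reflect the fusion alone, with the weakest variants simply falling below detection. The controls you have planned are sufficient, and I would order the twelve in the same vector.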